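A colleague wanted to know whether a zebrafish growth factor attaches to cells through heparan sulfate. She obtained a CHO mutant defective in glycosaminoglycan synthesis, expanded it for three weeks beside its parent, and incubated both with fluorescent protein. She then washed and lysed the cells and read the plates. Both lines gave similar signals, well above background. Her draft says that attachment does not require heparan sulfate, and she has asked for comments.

The mutant grew for three weeks, and nobody looked at its surface. Even a young stock can harbour cells that make heparan sulfate (HS), and these can take over in that time. A lysate conceals them. If a fraction f binds like the parent, the difference in means shrinks to (1 − f) times its true size, so her result is inconclusive. How often stocks are mixed is unknown, and she must test hers.

She should stain both lines with the anti-HS antibody 10E4 at the passage used for binding, allowing an hour in medium after trypsin. With a viability dye and a secondary-only control, flow cytometry will reveal any positive subpopulation.

If one appears, she should seed 0.5–1 cell per well, confirm single colonies under the microscope and stain about twenty clones. She can then freeze a negative clone and a positive sibling and compare their binding on ice by flow, restaining alongside. After subtracting each clone's unstained median, positive minus negative estimates glycosaminoglycan-dependent binding. Her claim stands only if verified negative cells bind as well as positive ones.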